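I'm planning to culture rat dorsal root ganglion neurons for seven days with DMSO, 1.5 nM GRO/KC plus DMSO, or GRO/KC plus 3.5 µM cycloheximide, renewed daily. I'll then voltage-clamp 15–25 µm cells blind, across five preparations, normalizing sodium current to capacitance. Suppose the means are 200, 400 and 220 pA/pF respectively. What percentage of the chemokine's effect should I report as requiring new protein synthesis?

The tempting calculation is (400 − 220)/(400 − 200), or 90%. It assumes that cycloheximide alone would leave the current at 200 pA/pF, and no group tests that.

A brief exposure might spare existing channels, but seven days is a different matter. At 3.5 µM, about 1 µg/ml, cycloheximide suppresses most translation, and daily renewal sustains the block. Sodium channels turn over with half-lives of roughly a day to a few days, so substantial basal loss is likely. Many neurons may also deteriorate or die, leaving selected survivors. Capacitance normalization corrects neither problem.

The missing baseline matters greatly. If cycloheximide alone gave 110 pA/pF, then 220 would represent the same doubling seen without inhibitor, with no block in proportional terms and 45% in absolute terms. A baseline of 20 would leave the entire 200 pA/pF increment intact.

No percentage should therefore be reported. The data would show only that GRO/KC doubles current density and that current is lower with chronic cycloheximide. Estimating synthesis dependence requires a cycloheximide-only group, viability checks and the shortest exposure that gives a chemokine response, ideally about a day or less. The GRO/KC increment can then be compared with and without inhibitor, provided basal current remains reasonably intact.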